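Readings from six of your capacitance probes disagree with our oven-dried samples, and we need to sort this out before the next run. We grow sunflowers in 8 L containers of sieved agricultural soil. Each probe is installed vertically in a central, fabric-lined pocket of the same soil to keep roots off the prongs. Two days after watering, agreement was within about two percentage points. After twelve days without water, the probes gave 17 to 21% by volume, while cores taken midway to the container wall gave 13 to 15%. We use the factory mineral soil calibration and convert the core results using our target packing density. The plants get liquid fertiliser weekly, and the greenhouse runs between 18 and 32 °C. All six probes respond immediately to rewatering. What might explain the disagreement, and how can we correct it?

Most likely the pocket really is wetter than the surrounding soil. Roots dry the soil outside it, while the fabric and the falling conductivity of drying soil slow water moving out. Loamy soil may also shrink away from the fabric as it dries, stranding water inside even if you packed both sides firmly. A quick response to rewatering doesn't rule this out, because wet soil conducts well.

To check, repeat the dry-down, note the readings, then take cores of known volume inside and outside the pockets at prong depth. Dry them at 105 °C and compare:

1. If the pocket cores match the probes, the pocket is responsible. Remove the fabric and push the probes directly into rooted soil, midway to the wall. Roots around the prongs usually cause much less error.
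2. If measured bulk density exceeds your target, settling has made your core values too low. Recalculate, although a 10% increase would explain only about 1.5 points.
3. If the probes read higher than the pocket cores, calibrate in your own soil at five or six water contents, using your usual packing and fertiliser, since salts can inflate readings.

Temperature is unlikely to explain the whole gap, but comparing predawn readings will minimise its effect.

If you must keep the pockets, control watering by pot weight, allowing for plant mass. Avoid applying a fixed offset, because the pocket's lag will change with drying rate and contact at the fabric.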